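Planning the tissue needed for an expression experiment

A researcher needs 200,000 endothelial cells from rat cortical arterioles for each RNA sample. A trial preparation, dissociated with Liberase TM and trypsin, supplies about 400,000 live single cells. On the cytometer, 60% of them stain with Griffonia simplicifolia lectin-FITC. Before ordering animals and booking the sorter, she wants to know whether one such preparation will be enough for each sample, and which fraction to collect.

Such data arise when enzymes release a mixture of smooth muscle, endothelial and myeloid cells from the vessel wall. Experience with mouse brain suggests that the lectin picks out the endothelium. In this rat digest, however, it labels smooth muscle and leaves CD31-positive endothelium unstained. The apparent supply of 240,000 endothelial cells is probably muscle, so collecting it would give RNA from the wrong cells. The real supply may be half that or less.

Build the plan as follows.

1. Remove meninges and myelin, digest the cortex gently, and pass it through a 10 µm mesh. Dissociate the retained arterioles apart from the filtrate, which holds capillary pericytes and parenchymal cells.
2. Co-stain a pilot with lectin-FITC and anti-CD31-PE. Support for this pattern is thin and results elsewhere are mixed, so check for two single-positive populations. Extensive double staining rules out identification by lectin alone.
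3. Include anti-CD11b on its own fluorophore to exclude microglia and perivascular macrophages.
4. Count endothelium by CD31. The smooth muscle percentage is 100 times the lectin-positive, CD31-negative, CD11b-negative count divided by all live single cells.
5. Sort CD31-positive, CD11b-negative cells for endothelial RNA. To obtain muscle with beads, label CD31 and CD11b with PE antibodies, deplete with anti-PE beads, and capture the remaining lectin-positive cells with anti-FITC beads.
6. Compare the lectin-selected cells with whole cortex and the PE-positive fraction by quantitative RT-PCR. Call them presumptive smooth muscle until Acta2 and Myh11 prove enriched and endothelial, myeloid, glial and neuronal markers depleted.

Finally, divide 200,000 by the number of CD31-positive cells actually recovered per preparation, and round up. One preparation is unlikely to suffice. Repeat the co-stain if the lectin product, enzymes or disease model changes, and test separately before applying this interpretation to sections, capillary pericytes, other organs or other species.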